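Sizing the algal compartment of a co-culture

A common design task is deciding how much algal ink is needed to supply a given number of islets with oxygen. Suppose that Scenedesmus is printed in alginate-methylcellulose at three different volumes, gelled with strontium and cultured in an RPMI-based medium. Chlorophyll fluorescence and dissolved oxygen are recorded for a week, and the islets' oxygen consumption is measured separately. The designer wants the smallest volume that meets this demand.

Oxygen output depends on how many algae survive, and their survival depends on the first liquid they meet after crosslinking. Direct transfer from strontium to RPMI-based medium can kill Scenedesmus over several days. Early readings may then promise a supply that will not last, while later ones exaggerate the volume required. Five minutes in TRIS-phosphate (TP) algal medium prevents this loss, so collect sizing data from constructs treated that way.

Prepare TP in which 0.75 g/L sodium nitrate replaces ammonium chloride. For culture, combine RPMI and TP at 3:1, with full-strength serum, supplements and algal trace elements, and substitute 100 µg/mL ampicillin for penicillin/streptomycin. Print the algae near the islets, keeping contact minimal, and gel for ten minutes in 70 mM SrCl₂.

Withdraw the bath and immediately immerse the whole construct in TP for five minutes. A momentary dip is inadequate, and plain buffer is an untested substitute. Then change to the culture medium and incubate at 37 °C and 5% CO₂ under red light (590–660 nm, about 100 µmol photons/m²/s).

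Because this treatment rests on experience with a single strain, verify it before calculating. Compare soaked, unsoaked and TP-only algal constructs on days one, four and seven for greening and for yield, Y(II) = (Fm′ − F)/Fm′. Here F is steady fluorescence under illumination and Fm′ is the saturating-pulse maximum. Recovery can take four to seven days, so consult dissolved oxygen before rejecting a slow starter. Assess islet viability with and without soaking too, as the insulin stimulation index can mask extensive death.

Once yield matches the TP control, measure net oxygen production per unit volume of soaked algal gel, without islets, in the culture medium. Divide islet demand by that rate for a first estimate of the volume. Confirm it in the assembled co-culture, including the first days, and do not assume it holds beyond a week.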